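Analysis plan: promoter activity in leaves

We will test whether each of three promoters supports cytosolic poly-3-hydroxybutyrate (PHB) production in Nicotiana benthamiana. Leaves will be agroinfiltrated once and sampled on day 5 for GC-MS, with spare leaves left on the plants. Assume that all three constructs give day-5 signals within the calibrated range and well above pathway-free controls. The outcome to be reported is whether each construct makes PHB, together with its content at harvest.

The day-5 samples will provide the primary result. Harvest timing becomes a concern when a cytosolic PHB construct gives no detectable polymer on days 3–5, because a working pathway can be blank at that stage. Such a construct would need the same leaves re-infiltrated on day 5 and collected on day 13 before it could be judged.

Under the stated assumption, every construct is already quantifiable. There is no negative result to misread, and a further infiltration and eight more days would not alter the finding that each is active.

For each sample, we will divide the PHB peak area by the internal-standard area, convert that ratio to mass using a curve prepared from pure PHB, and divide by tissue mass. We will summarize the values across replicate plants and present the pathway-free controls alongside them. The amounts will be described as day-5 contents, without any claim that they are maximum yields.

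We will therefore score all three constructs as active and finish the experiment with the single infiltration and day-5 harvest.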